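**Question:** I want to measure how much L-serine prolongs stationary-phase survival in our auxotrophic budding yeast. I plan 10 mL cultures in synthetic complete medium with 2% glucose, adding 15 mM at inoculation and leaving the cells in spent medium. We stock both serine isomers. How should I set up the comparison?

**Best answer:** Be careful about choosing a near copy of the treatment as your zero. If it has some of the same effect, the measured difference shrinks. Mouse geneticists meet this when their controls lack one copy of a cilia gene: muscle repair can already be impaired, so losing both copies looks milder than it is.

A D-serine baseline would similarly understate your benefit. Although inactive at 5 mM, it prolongs survival at 10–30 mM, less than L-serine does and for unknown reasons. It neither substitutes as a nutrient nor shifts pH at 10 mM, so those checks cannot clear it.

Measure against unsupplemented cultures. Since the threshold is known for just one strain, include both isomers at 5, 15 and 30 mM, and judge stereospecificity separately at each dose.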